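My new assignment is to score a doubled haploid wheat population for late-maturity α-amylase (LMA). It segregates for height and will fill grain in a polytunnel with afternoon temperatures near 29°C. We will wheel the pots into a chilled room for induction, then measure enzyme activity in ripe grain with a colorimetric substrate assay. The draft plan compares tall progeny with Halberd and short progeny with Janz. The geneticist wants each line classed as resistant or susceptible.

A quick scoring under this plan could label susceptible tall progeny as resistant. Halberd's resistance comes from LMA-1 on 7B, and that type can give way when a shock follows warm growth. Using separate thresholds would put the whole error in the tall class, where it could look like genetics. Measuring activity will not protect me, because the extra enzyme is really in the grain.

What I need most is one threshold based on negatives that hold after chilling. I will use Janz and Hartog, checking our phenotype records or running a pilot first. Neither genotyping nor transcript measurements can make that choice for me.

I will sow replicates of both, along with Halberd and susceptible lines of each height, and split each into chilled and unchilled groups. The chilled controls will share the progeny's treatment, starting around 28 days after anthesis. Our maxima fall within the usable 25–30°C range, and a logger will capture the actual drop.

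Unchilled Halberd will give me the assay baseline, while chilled Halberd will tell me how hard the induction was. Neither enters the threshold. Since not every lab sees these standards rise, that pair is also my local test.

Before scoring, I must see Janz and Hartog near their unchilled values and the chilled susceptibles well above them. Otherwise I repeat the run. Then I will take the mean plus three standard deviations of log activity from the chilled negatives, afresh for each run. That is a convention borrowed from ELISA, so I must validate it for this assay. Tall progeny just over the line get another test, as semi-dwarfs may set a demanding standard.

Finally, heat alone suppresses LMA in semi-dwarfs, but heat before chilling can boost it and shuffle rankings. Any summer-only failures will be regrown unshocked at 22–23°C by day and 15°C by night before rejection.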